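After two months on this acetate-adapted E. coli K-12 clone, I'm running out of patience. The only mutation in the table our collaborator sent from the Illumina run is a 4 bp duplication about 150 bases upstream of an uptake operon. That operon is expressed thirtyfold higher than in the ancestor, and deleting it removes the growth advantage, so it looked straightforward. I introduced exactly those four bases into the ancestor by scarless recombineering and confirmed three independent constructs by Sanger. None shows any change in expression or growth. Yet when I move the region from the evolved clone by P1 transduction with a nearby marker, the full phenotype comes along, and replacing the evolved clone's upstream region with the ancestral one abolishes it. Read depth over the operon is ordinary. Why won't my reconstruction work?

Your 4 bp duplication is most likely the target site duplication of an insertion sequence, with the element itself lost from the table. IS5 is the prime suspect: it is resident in K-12, is about 1.2 kb long, duplicates four bases and can activate operons from upstream, as at bgl and flhDC. Short reads cannot span it, and a variant caller or simplified export can leave only the duplication. You would then have rebuilt the footprint without the element, whereas P1 moves the whole insertion and your replacement removes it.

1. Run a PCR across the site from the evolved clone, the ancestor and one reconstruction. Put primers about 250 bp either side and allow extension time for at least 3 kb. I expect the evolved product to be about 1.2 kb larger.
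2. Sequence that product from both ends, and identify the element and its orientation with ISfinder or BLAST.
3. Ask your collaborator for the reads and full output. In breseq, look for a MOB call or unassigned junctions. In a viewer, look for clipped reads whose mates map to IS copies elsewhere.
4. Rebuild the allele by amplifying the whole insertion from the evolved clone with a few hundred bases of unique flank on each side, which directs it to this site rather than a resident copy. If you kept your counterselectable intermediate strain, reuse it. Then retest expression and growth.

If only the evolved clone fails to amplify, suspect a larger insertion or an IS-associated inversion that has brought in a new promoter. Long-read sequencing is the quickest way to resolve either.

If the product really is only four bases longer, look for a second, uncalled change. Sequence the entire stretch you replaced, since that experiment places a necessary mutation within it, and move that whole stretch into the ancestor.

Keep your three constructs, as they are the control showing that the duplication alone is insufficient.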